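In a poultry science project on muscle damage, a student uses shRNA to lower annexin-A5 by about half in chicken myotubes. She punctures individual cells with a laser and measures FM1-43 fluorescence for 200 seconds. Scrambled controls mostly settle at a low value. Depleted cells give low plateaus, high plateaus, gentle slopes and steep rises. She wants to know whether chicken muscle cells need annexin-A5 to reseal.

Question 1. Why can she not simply count the plateaus?

A high plateau or gentle slope establishes neither recovery nor failure. Such traces can make up about half of a partial knockdown, probably because residual protein varies. She should label them undetermined.

Question 2. What should she do instead?

She should photograph and number myotubes on a gridded dish, wound them, and find the same positions an hour later. She then divides vanished wounded cells by all wounded cells, regardless of trace, and compares this with scrambled controls. If early depletion prevents fusion, she should deliver the shRNA about eight hours after inducing differentiation.

Question 3. Can she assume that disappearance means failed repair?

No. Support is narrow, labs disagree, and chicken cells may behave differently. She must check that unwounded neighbors persist in both groups, stain remaining cells for viability, and ask whether steep rises predict loss. If depletion loosens cells, or dead ones stay on the glass, this measure is unsuitable.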